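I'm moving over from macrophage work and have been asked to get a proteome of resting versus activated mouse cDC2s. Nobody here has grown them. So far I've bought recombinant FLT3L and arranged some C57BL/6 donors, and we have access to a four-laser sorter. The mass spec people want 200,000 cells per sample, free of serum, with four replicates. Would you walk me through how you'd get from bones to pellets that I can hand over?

Use one mouse per replicate, and pilot one first to check yield. Flush femurs and tibias, lyse red cells, and plate at 1.5 million/mL in RPMI with 10% FBS, 50 µM 2-mercaptoethanol and 200 ng/mL FLT3L. Top up around day four.

On day eight, split each culture and give half 100 ng/mL LPS for 16 hours. Collect by gentle pipetting, since unlike macrophages, you want the loose cells.

Fc block, stain cold and sort live CD11c+ MHCII-high B220− SIRPα+ CD24-low XCR1− CD115− CX3CR1− singlets through a 100 µm nozzle, checking activation with CD86 and CD83. CD115 and CX3CR1 mark macrophage-like DC precursors that can fill half the resting gate but dwindle after LPS, so including them would confuse changed composition with activation. Aim for 300,000 to cover losses, pooling mice if short.

Wash three times in cold, protein-free PBS in low-bind tubes, recounting before the last spin. Snap freeze and store at −80°C. The pellets are barely visible, so spin with hinges outward.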